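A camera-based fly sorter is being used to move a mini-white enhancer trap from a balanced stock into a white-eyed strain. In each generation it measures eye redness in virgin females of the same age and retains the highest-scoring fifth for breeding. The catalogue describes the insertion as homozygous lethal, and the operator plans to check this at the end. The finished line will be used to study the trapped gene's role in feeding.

**What could this threshold discard?** It could discard the intended allele. If a darker, unrecorded insertion recombines away, flies carrying only the enhancer trap may score too low.

**Would lethality or changed expression confirm success?** No. Both insertions could be lethal, and a wrong line can have abnormal, even increased, target mRNA.

**How should sorting change?** Breed each shade separately, including the faintest, then test founders by PCR across the intended transposon–gene junction. Continue positive lines until carriers show one shade, and retest. If none is positive, restart from the original stock.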